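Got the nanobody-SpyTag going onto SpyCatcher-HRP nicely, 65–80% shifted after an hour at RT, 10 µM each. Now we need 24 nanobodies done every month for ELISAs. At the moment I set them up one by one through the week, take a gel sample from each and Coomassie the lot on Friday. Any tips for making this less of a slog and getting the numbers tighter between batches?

I'd make all 24 in one session in a PCR plate and let them react overnight. At one hour, differences in timing, temperature and tag accessibility all affect the yield, whereas at the plateau they matter much less.

Normalise each nanobody to 20 µM once and freeze single-use aliquots in plate order. With a multichannel, mix 25 µL of each with 25 µL of 25 to 30 µM SpyCatcher-HRP from one master mix. Seal, leave for an hour at room temperature, then move to 4 °C overnight in the dark. Excess SpyCatcher-HRP is the safer imbalance because it generally washes away, while free nanobody competes for antigen. Use PBS without azide, which inhibits HRP, and check background with a SpyCatcher-HRP-only well in the ELISA.

Next morning, boil a sample of each in SDS buffer and run the gels straight away. Samples left unquenched until Friday keep reacting, and even boiled ones may, possibly because some SpyCatcher refolds. Monday's can then look better coupled than Thursday's, so treat your 65 to 80% as an upper bound on the one-hour yield.

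Two 15-well gels will hold the set plus ladders and controls. Score the loss of free nanobody against an equally loaded unreacted sample, as glycosylated HRP runs broadly and is awkward to quantify. If a clone still stalls, retry it with twice the SpyCatcher-HRP. Improvement points to a concentration error, while no change suggests a clipped or inaccessible tag and calls for a fresh prep or longer linker.

After two or three consistent rounds, run gels only for new protein lots and a few spot checks. Compare batches by a short ELISA dilution series against a retained reference conjugate, which also catches lost HRP activity. A CV below about 15% is a reasonable target.

If it's the same 24 each month, the biggest saving is to make three to six months' supply at once. Store it at −20 °C in 50% glycerol, or at 4 °C in a commercial HRP stabiliser if you prefer ready-diluted stocks. Add any BSA after taking the gel samples, because it runs close to the conjugate.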